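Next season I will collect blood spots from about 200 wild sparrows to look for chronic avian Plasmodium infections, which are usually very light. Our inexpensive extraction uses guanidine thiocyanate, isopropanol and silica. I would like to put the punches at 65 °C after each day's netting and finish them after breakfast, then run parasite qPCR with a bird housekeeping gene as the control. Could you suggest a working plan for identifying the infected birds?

Plan on one hour of lysis followed immediately by purification, and keep the cards dry until you can do both. In low-density *P. falciparum* spots, overnight lysis at 65 °C in this buffer leaves parasite DNA undetectable while human actin improves. A host control then endorses false negatives. That is known for one cultured strain in laboratory-made spots, so whether sparrow samples behave the same way needs checking.

1. Mix 3 M guanidine thiocyanate with 16.7% isopropanol by volume. Measure closely, since 10% alcohol sharply lowers the falciparum signal with almost no change in actin.
2. Before the season, make six matched spots from lightly infected bird blood. Lyse three for one hour and three overnight at 65 °C, including a blank. Use your real tubes and seals, and stagger the starts so that all finish together.
3. Purify them and run your parasite qPCR. Keep the short incubation if the overnight signal disappears or its Ct rises by more than replicate scatter. If overnight is no worse and the blank is clean, confirm it in your final assay before adopting it. If neither works, examine the alcohol, buffer and PCR.
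4. Take a weak parasite-positive spot and a blank through every survey batch. Distrust the negatives whenever that positive fails, and also repeat any negative whose bird gene fails.

Why would longer lysis lose the parasite? The cause is unknown. Some isopropanol may evaporate, leaving the DNA intact but poorly bound to silica, but this is only a proposed explanation. Your comparison will show whether loss occurs in your system and will not reveal its mechanism. That uncertainty does not change the plan, because short lysis avoids the falciparum loss whatever produces it.

Unless your own check and final assay both support the overnight schedule, store each evening's cards dry and start a one-hour lysis after breakfast.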